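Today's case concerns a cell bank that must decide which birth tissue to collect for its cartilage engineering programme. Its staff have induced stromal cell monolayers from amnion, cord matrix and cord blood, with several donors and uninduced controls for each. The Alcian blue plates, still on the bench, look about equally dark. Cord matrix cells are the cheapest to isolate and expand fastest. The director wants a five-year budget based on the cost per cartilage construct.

An induced monolayer can turn blue because its cells stain or because it has deposited matrix, and only the second counts towards cartilage. Those equally dark plates could therefore lead to very different numbers of usable constructs. Fast growth will not settle it, and neither will dye per cell, which still includes the dye inside each cell.

Before we cost anything, then, we need each tissue's pass rate. Hide the labels and put the intact wells under 10× and 20× objectives. Use phase contrast to find the cell borders and brightfield to see whether colour lies outside them. Set aside dense clumps with no visible matrix at the rim. A donor passes when fields containing extracellular blue are reproducibly more frequent than in that donor's controls. A donor with only intracellular blue fails.

Now divide each tissue's collection and screening costs by its number of passing lines. Cord matrix may still win if it deposits matrix. Because the evidence behind this screen is qualitative and entangled with tissue origin, keep the budget provisional until 28-day constructs show safranin O staining and type II collagen.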